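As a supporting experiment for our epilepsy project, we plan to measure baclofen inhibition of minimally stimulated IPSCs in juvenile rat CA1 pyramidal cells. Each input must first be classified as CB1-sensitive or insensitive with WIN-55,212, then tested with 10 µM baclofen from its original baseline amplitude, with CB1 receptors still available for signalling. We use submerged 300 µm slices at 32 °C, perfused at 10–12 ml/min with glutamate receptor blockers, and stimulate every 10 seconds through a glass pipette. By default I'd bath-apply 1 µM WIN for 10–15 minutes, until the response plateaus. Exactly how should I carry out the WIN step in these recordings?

Let's start with the state each input will be in when baclofen arrives. An insensitive input will still be at baseline, while a sensitive one will just have been suppressed by WIN. Both CB1 and GABA-B receptors inhibit release through Gi/o and presynaptic calcium channels, so any lingering WIN effect could occlude baclofen in just one group. We would then mistake a consequence of classification for a difference between synapses.

Can we simply wash it out? WIN is very lipophilic, and 10–15 minutes loads the slice enough that recovery is often incomplete within a whole-cell recording. Renormalizing to the depressed amplitude wouldn't remove occlusion. An AM251 chase could restore the response, but would block the receptors we need available, and testing baclofen first would break the required order.

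So we need to limit the loading. We only want a yes or no from WIN, which doesn't require a plateau. At 10–12 ml/min the chamber exchanges quickly, favouring both a short pulse and its removal. Could a short pulse miss sensitive inputs? Suppression of these connections is usually large, and we can keep scoring into early washout as the effect develops. Three minutes gives us 18 sweeps, which should reveal a large drop in mean amplitude, failures included.

The default therefore carries a serious risk of understating baclofen inhibition at CB1-sensitive inputs. We should record a stable baseline, apply 1 µM WIN for about two minutes from its arrival in the chamber, and switch straight to WIN-free ACSF without an antagonist. Two minutes is an estimate, so we should confirm in the first few recordings that it gives clear, reversible suppression, then fix the pulse and wash, provisionally 15–20 minutes, for both classes. We add baclofen only if amplitude and failure rate have returned to their original baseline.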